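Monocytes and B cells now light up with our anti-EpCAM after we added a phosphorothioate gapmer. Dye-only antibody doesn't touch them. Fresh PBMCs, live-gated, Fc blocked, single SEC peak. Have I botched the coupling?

Probably not. Phosphorothioate backbones bind many cell surface proteins, including scavenger receptors, and monocytes and B cells are particularly good at picking them up. Fc block won't prevent that, so a well-made conjugate can behave exactly like this.

I'd consider three causes, in this order:

1. The gapmer itself is binding. Preincubate cells for 15 minutes with an unrelated, unlabelled, non-CpG phosphorothioate oligo at 1 to 10 µM, or dextran sulfate at about 0.1 to 0.5 mg/ml, and leave it in during staining. Even partial loss of signal supports this explanation.
2. High loading is amplifying the stickiness. A single SEC peak argues against aggregates but can hide a broad loading distribution. Estimate the average from A260/A280, correcting for both components and the dye, or use native mass spectrometry. Aim for one or two oligos per antibody by lowering the input or fractionating by anion exchange.
3. Free gapmer has carried through, which matters if the dye is on the oligo. Check on a gel and repurify if you see a fast-running fluorescent band.

The quickest test is one plate stained for 30 minutes on ice. Titrate the conjugate from about 0.1 to 10 µg/ml, alone, with competitor oligo, with a 50-fold excess of unlabelled anti-EpCAM, and with both. Include your dye-only antibody and, if available, labelled free gapmer and an isotype conjugate with similar gapmer loading. Spike in some EpCAM-positive cells, such as MCF-7 for human EpCAM, so each well shows wanted and unwanted binding together. Competitor oligo should reduce leukocyte staining while largely sparing the target cells. Unlabelled antibody should affect only the target cells, but the gapmer may bind those too, so their signal may not fall much until you combine the blockers.

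If you only need clean staining, keep the competitor in your buffer. For delivery, this binding is a real liability, and competitors can also suppress productive uptake, so leave them out of knockdown assays. Compare knockdown against the isotype conjugate, since binding doesn't reliably predict function. Try one gapmer per antibody first, then fall back on reducing phosphorothioate content in the wings or duplexing with a complementary strand, checking that knockdown survives.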